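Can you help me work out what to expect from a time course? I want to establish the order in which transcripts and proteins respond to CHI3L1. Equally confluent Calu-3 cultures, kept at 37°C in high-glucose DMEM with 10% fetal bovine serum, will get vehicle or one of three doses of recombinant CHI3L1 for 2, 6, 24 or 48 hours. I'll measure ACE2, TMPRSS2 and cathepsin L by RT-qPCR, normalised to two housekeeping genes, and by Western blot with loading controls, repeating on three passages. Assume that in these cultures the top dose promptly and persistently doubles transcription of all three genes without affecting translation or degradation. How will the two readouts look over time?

Once transcription doubles, each transcript closes half its remaining gap to twofold with every half-life. Protein follows with a further lag set by its own turnover. With rough, illustrative half-lives of 4 hours for mRNA and 24 hours for protein, mRNA reaches about 1.3, 1.6, 2.0 and 2.0 times vehicle at 2, 6, 24 and 48 hours, while protein reaches about 1.0, 1.1, 1.4 and 1.7.

Resolution is a modest limitation. Doubling is only one PCR cycle, and Westerns struggle below roughly 1.3- to 1.5-fold. This could blur the ranking of the three genes, but is unlikely to hide a lag of many hours between transcript and protein. The cancer origin of Calu-3 matters for extrapolation to normal lung, but cannot alter a prediction whose transcriptional response is stipulated for these cultures.

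At the top dose, transcripts should therefore rise first, becoming detectable around 2 to 6 hours and nearing twofold by 24 hours. Proteins should change little early and rise at 24 to 48 hours towards the same twofold ceiling, with stable proteins still short of it. Differences in timing among the genes will reflect turnover and detection, since all three were induced together.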